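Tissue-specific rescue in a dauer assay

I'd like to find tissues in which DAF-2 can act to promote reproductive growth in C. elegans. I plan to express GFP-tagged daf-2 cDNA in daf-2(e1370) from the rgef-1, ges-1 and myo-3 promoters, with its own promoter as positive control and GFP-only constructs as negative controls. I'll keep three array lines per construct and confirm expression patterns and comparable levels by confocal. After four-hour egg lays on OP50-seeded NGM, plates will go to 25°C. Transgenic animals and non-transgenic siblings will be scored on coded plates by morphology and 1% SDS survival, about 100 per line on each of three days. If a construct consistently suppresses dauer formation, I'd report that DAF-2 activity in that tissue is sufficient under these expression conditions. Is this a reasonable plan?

Your inference depends on the receptor being functional and acting where you put it. DAF-2 is a membrane protein, so it should stay in the cells that make it. Its downstream signals can travel between tissues, but that is compatible with your claim, since a tissue that promotes growth by signalling to others is still a sufficient site of receptor activity. Promoter leakage would matter more, particularly stray intestinal expression from arrays. Confocal checks across three lines cannot exclude trace amounts, but they are reasonable support for the claim as worded.

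The tag or the chosen cDNA isoform could impair signalling, which the native-promoter construct should reveal. Arrays can also be lost from some cells, weakening rescue, or overexpress the receptor, exaggerating it. The first would mainly undermine a claim that a tissue cannot rescue, and the second a claim about its normal role. You are making neither. Likewise, e1370 retains some receptor function elsewhere, but that background is shared by the siblings and GFP-only controls.

At the plate stage, a four-hour lay leaves embryos at 25°C well before the larval dauer decision, and e1370 should arrest almost completely at that temperature. Non-transgenic siblings experience the same food, pheromone and temperature, so they would expose a plate that ran cool. Animals could also be miscounted at the end, because SDS kills partial dauers and other arrested larvae along with those that grew. Used alone, it could make abnormal arrest look like rescue, but your morphology scoring separates those animals from L4s and adults. The GFP-only lines cover effects of the promoters or of simply carrying an array.

I am fairly confident that none of these risks is likely to produce a misleading positive result, and I would go ahead as planned. Consistent suppression across lines would support your statement that DAF-2 activity in that tissue is sufficient under these expression conditions.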